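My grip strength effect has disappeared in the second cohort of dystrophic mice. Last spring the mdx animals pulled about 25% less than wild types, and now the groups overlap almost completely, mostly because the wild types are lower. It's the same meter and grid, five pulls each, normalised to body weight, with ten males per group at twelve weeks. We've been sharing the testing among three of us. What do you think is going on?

My bet is the testers. Pull speed, angle and timing strongly affect grip readings, and poor technique can underestimate strong mice most. Split the data by tester and genotype, then have all three of you test the same mice, blinded, in balanced order on separate days. If you disagree, use one person, pulling slowly and horizontally with a minute between pulls.

Check raw force and weight too, because heavier wild types would score lower after normalisation without being weaker. If neither explains it, confirm genotypes and the wild types' substrain and supplier, and check the meter with a hanging weight in peak mode.

Should the overlap survive a blinded retest, use hanging time or, better, muscle specific force and eccentric force loss, which separate mdx mice more reliably.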